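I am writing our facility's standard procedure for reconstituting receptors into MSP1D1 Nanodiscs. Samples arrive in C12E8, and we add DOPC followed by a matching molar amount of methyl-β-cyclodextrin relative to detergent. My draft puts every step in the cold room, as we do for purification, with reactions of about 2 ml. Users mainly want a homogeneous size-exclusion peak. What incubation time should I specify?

Specify 15 minutes, but at 30 °C. Being above DOPC's phase transition does not guarantee good assembly with cyclodextrin. Cold-room reactions give scarcer, less homogeneous discs, and a long incubation is no dependable remedy.

Have users equilibrate samples at 30 °C for 5 minutes, stir in the cyclodextrin at once and start the timer. Everything after that incubation belongs back at 4 °C.

This guidance rests mainly on empty discs. For delicate receptors, require a small test to find the lowest temperature that gives a sharp peak and preserves activity.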